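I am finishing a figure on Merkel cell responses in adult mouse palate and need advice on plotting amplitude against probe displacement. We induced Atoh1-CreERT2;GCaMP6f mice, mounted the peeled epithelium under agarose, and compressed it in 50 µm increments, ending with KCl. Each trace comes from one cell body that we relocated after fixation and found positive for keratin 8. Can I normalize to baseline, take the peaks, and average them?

Normalizing to baseline and averaging the peaks is the usual approach, and it is right here. Attribution becomes a problem with this driver when oral cells are chosen by fluorescence alone, because much of the label can lie in other epithelial cells that also respond to compression. Your traces each come from a keratin 8-positive cell, so you can treat them as Merkel cell recordings.

Register the movies, remove frames that lose focus, and subtract background. For every step, calculate (F − F0)/F0, using the mean fluorescence just before compression as F0, and take the peak within a fixed window. Leave out cells whose signal never returns toward rest, and use the KCl response to establish which cells were alive.

Plot each cell's peak against displacement, then average within each mouse before averaging across mice. Show the responding fraction separately from the amplitude among responders, since many healthy Merkel cells may stay silent under compression. Give the agarose thickness in the legend so that readers can interpret the displacements.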